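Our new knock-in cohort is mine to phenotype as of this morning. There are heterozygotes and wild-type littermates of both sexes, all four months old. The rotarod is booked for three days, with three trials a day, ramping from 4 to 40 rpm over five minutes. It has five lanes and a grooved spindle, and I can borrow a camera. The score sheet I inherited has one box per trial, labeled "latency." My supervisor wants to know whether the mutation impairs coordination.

A rotarod latency builds up in stages. The mouse walks until it can't keep pace, then either drops or grabs the spindle and gets carried around. My genotypes could differ mostly in that last stretch. If I stop at the first ride, I throw that phenotype away. If I log only falls, I may wrongly blame coordination. The sheet needs more boxes.

I'll write down when each mouse completes its first full passive rotation, leave it on, and count every rotation until it falls or reaches 300 seconds. I can't follow five lanes, so I'll take the camera. Trials with no rotation or no fall get marked.

Walking time is the time to first rotation, or the whole trial if there wasn't one. Remaining time is total minus walking, even if the mouse starts stepping again.

I'll analyze total, walking and remaining time, plus rotation counts, by genotype and sex, with trials as repeated measures. The key is that the genotype gaps in mean walking and remaining time add up to the total gap, so I can see where the groups part. If remaining time is full of zeros, I'll bootstrap whole mice for confidence intervals.

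Shorter walking would be consistent with poor coordination. Similar walking with earlier falls and fewer rotations would suggest the mutants can't or won't hold on as long. Before writing "walking unaffected," I need its interval to rule out a meaningful deficit. Before writing "weak," I need grip strength or wire hanging, and body weights too, since heavier mice may cling less well. Learning gets judged separately, from improvement across trials.

There is little evidence on how common a holding deficit is, so my own split will have to tell me whether this line has one. If many trials hit the limit, I'll add a faster ramp. If hardly any mice rotate, plain fall latency will do.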